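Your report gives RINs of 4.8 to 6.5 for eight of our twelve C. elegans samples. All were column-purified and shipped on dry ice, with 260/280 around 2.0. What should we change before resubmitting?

I'd change the lysis first. The likeliest cause is degradation inside worms whose cuticles haven't broken, since columns and dry ice only protect RNA afterwards. A 260/280 of 2.0 says nothing about integrity.

- Wash live worms quickly in M9, snap-freeze pellets of 50 µL or less, and add 1 mL of TRIzol before they thaw. Bead-beat with 0.5 mm zirconia beads for three 30-second bursts, cooling between them, until no intact worms remain under the microscope. Extract with chloroform, mix the aqueous phase with an equal volume of 70% ethanol, and load your column.
- If you soften the worms in warm detergent and proteinase K buffer, drop that step. It can degrade RNA while leaving yield normal, even when beads and a column follow.
- If lysis was already fast and thorough, look for delays, thawed pellets or dead worms. Process four to six tubes at a time, and check whether the four good samples shared a date or operator.
- RNase introduced after lysis is less likely. Use fresh elution water and on-column DNase without heat inactivation, then store at −80°C with a separate 3 µL QC aliquot.

Before repeating everything, send us one spare population split between the old and new methods, plus known intact RNA taken through your column. Improvement with the new method implicates lysis, while a degraded control implicates cleanup.

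Aim for RIN 8 or above, and re-extract all twelve if possible so that method doesn't confound your comparison. If the samples are irreplaceable, rRNA depletion suitable for C. elegans should still give useful short-read counts.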